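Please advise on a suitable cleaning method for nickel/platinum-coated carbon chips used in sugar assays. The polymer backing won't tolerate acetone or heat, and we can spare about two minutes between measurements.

Use a water rinse followed by brief electrochemical cleaning in blank electrolyte, which removes adsorbed sugar products without solvent or heat. Assuming you measure in 0.1 M NaOH, this is a good starting routine:

1. Rinse gently with deionised water for 10 seconds, keeping the jet off the coating and the contacts dry.
2. In fresh 0.1 M NaOH, run three cycles from −0.7 to +0.6 V versus Ag/AgCl at 100 mV/s, which takes about 80 seconds. Narrow the range if bubbles form.
3. Replace the solution and hold at your measuring potential for 20 to 30 seconds to check that the blank has returned.

For neutral glucose assays where a cathodic pulse on platinum makes hydroxide for the nickel, instead hold at about −0.2 V for 60 seconds after each scan, then change the solution. This probably releases gluconate from oxidised nickel. The pulse alone won't clean it, and holds at 0 to +0.2 V can worsen reuse. Adjust the hold for least drift on your highest standard. If platinum itself oxidises the sugar, cycle in chloride-free phosphate buffer from about −0.4 to +0.9 V.

Condition new chips until successive scans overlap, and use the same routine before standards and samples. Try ten measurements of one standard on a spare chip first, including overnight soaking in NaOH if you plan long alkaline sessions, since some backings and inks deteriorate in alkali.

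If the blank stays high, add a second rinse. If protein is fouling the surface, dilute or deproteinise the samples.

Avoid acid, which dissolves nickel, and wiping, polishing or sonication, which strip the coating. Replace a chip when its nickel peaks keep shrinking or cleaning no longer restores the standard to within about 10%.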